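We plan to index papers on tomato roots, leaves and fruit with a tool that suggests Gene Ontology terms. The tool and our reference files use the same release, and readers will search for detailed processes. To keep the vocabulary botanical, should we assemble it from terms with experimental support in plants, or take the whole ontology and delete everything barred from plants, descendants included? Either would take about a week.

Obsolete identifiers are the usual worry, but your matching releases dispose of that. I would look harder at the second option, which rejects candidates by one fixed property before anyone examines them. Such a test fails the real cases that lack the typical look, and it fails them as a class.

Fly geneticists meet this when they screen for mutants by the size of a PCR product. A line can look normal by that test and still lack the protein, possibly through a small, distant lesion, so a useful mutant gets thrown away.

Your test would be ancestry, and your atypical cases are plant processes filed under headings written for animals. Epidermis development has been barred from green plants, yet its descendant, epidermal cell fate specification, is curated for root genes. Papers on that subject would lose their proper index entry.

Take the first route, because deleting whole branches deletes real botany. Collect experimentally supported terms from all green plants, since tomato alone would leave gaps. Add plant-only terms, then all ancestors. Let the taxon constraints flag conflicts, read the annotations behind each, and keep those describing real plant processes. When the tool suggests something outside the set, substitute the most specific allowed ancestor on every upward path, keeping the original on record.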